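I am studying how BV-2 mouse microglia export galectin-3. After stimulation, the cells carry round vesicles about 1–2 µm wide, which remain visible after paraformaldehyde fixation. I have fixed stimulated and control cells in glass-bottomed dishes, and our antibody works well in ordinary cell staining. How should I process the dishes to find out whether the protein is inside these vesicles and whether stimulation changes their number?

Your biggest decision is how much detergent to use. On fixed macrophages, large vesicles can come off in 0.01% SDS with 0.004% Triton X-100, so a standard 0.1% Triton step could leave your microglia bare.

1. Before going further, count vesicles per cell under transmitted light.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS, giving 0.0015% and 0.0006%, respectively.
3. Apply this for 8 minutes at room temperature, then rinse once, running PBS slowly down the dish wall.
4. Block, stain and wash without detergent, treating all dishes alike.
5. Recount under transmitted light and divide by your first count to estimate retention.

Be prepared to keep only about half, and present the stained numbers as minimums.

The recipe has only limited support from macrophages, so try spare dishes first. Look for internal signal above no-detergent and isotype controls. If it is faint, increase the detergents slightly while staying far below the mixture that causes detachment.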